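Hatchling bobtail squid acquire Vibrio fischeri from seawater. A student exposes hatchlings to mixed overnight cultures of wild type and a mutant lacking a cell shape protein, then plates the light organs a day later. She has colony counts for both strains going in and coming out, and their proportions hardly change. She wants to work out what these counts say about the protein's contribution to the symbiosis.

Recovered counts reflect both survival on entry and later multiplication, and cells enter in whatever state the flask left them.

For inoculum phase p, write recovered cells as N × s(p) × g, where N is viable dose, s is entry survival, and g is subsequent expansion. Dividing the mutant-to-wild-type output ratio by the plated input ratio cancels N:

CI(p) = [s_mutant(p)/s_wild(p)] × [g_mutant/g_wild].

A mutant that is misshapen only while growing may survive normally when stationary. If division resumes in shelter, the second bracket can also approach one. Overnight cultures could therefore hide even a defect of tenfold or more.

If relative expansion is independent of starting phase, CI(exponential)/CI(stationary) isolates the change in relative survival. She therefore needs two competitions, with both strains exponential in one and stationary in the other. She should image each inoculum, match viable doses and handling, compare log(CI) between groups, and estimate the effect as the ratio of geometric means. Parallel broth competitions expose general growth costs.

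Early killing remains a hypothesis, drawn from limited gut evidence. Her two competitions will test whether phase matters in squid.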